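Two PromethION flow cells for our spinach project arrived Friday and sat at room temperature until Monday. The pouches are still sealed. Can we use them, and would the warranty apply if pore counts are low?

Yes, they are very likely fine. Oxford Nanopore's guidance allows unopened flow cells to be kept at room temperature for considerably longer than a weekend. Freezing or real heat, such as from a radiator or sunny window, would be more worrying.

The warranty generally covers PromethION cells with fewer than 5,000 pores at the flow cell check, provided you test within the warranty period and before loading a library. It also depends on proper storage, so replacement is ONT's decision, though I wouldn't expect this weekend to be an obstacle.

- Put them at 2 to 8 °C now, away from the back of the fridge where they could freeze.
- Run the flow cell check in MinKNOW today or tomorrow, allowing about 20 minutes at room temperature before inserting them.
- If a count is low, reseat the cell or try another position and recheck, since poor contact can look like lost pores.
- If it remains under 5,000, leave it unloaded and contact support that day, as the reporting window is short. Send the flow cell ID, check result, delivery date and storage history.

If they pass, use them as normal, and give the one with more pores to whichever spinach library needs the most data.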